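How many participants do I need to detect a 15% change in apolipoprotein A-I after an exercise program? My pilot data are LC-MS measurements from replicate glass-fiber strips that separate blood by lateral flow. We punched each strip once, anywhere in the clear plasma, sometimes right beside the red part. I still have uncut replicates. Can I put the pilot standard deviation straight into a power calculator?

Re-estimate it first, because punch position probably inflated it. Protein yield within 5 mm of the red cells can approach double that farther out. From your spare strips, extract a single piece spanning 5 to 20 mm past the red edge. Where all proteins shift together between replicates, multiply each response by (mean replicate total protein / that strip's total protein), saving the originals. Base your power calculation on this technical variance plus biological variation in the change. Support for the window is limited, so confirm it with serial 5 mm sections.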